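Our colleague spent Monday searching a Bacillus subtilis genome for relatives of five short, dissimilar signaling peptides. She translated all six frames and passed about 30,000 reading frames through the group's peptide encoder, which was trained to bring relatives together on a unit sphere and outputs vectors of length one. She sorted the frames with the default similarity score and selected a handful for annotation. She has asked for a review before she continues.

Her ranking can stand. The default score, cosine, deserves suspicion when short, divergent peptides are sought across a genome with mean-pooled ESM-1b vectors. Those vectors vary in length, and cosine throws that variation away, which may explain why it can miss relatives with every query. Manhattan or Euclidean distance on the raw vectors is the better starting point there, although experience differs between labs and needs checking locally.

Her encoder, however, was trained to produce unit vectors. There is no length information to lose, and direction is what it learned to use. For such vectors, squared Euclidean distance equals 2 − 2 × cosine similarity, so switching to Euclidean would return the same list.

She should keep sorting by descending dot product, Σqᵢxᵢ, which here equals cosine. As with any encoder, she should confirm that her known peptides recover one another within the top five among all the genome's frames, leaving out self-matches. She can then examine the candidates shared by several queries, look at their neighboring genes, and annotate the plausible ones as predictions.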